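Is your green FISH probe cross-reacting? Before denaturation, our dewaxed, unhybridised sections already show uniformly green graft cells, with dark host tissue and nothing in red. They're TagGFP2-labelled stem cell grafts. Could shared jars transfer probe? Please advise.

This is almost certainly the TagGFP2 itself. Strongly expressed TagGFP2 can stay visible through formalin fixation and paraffin embedding, because a cell packed with it needs only a fraction to survive. The sections haven't been hybridised, and carried-over probe wouldn't uniformly fill graft cells while sparing the host, so shared jars are very unlikely to be responsible. The dark red channel argues against ordinary autofluorescence.

Reporter survival varies between tissues and labs, so confirm it in your grafts. Dewax a spare section in fresh reagents and clean jars, and image it without probe. The same green cells rule out carryover, and anti-TagGFP2 staining on an adjacent section can confirm their identity. Check that the antibody recognises this variant.

What matters for your FISH is whether the green survives the protocol. Run a no-probe section through the full pretreatment, protease digestion, denaturation and washes, then image at your usual FISH exposure. These steps often remove most fluorescent protein signal. If the graft goes dark, carry on as planned.

If enough remains to obscure the nuclear spots, try a slightly longer protease digestion while watching nuclear shape with DAPI, or photobleach the section before adding probe. The most dependable fallback is the same probe with an orange, red or far-red label.

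Before pretreatment, photograph the green graft and record the stage coordinates. You can then match your FISH results to graft cells even after their fluorescence has gone. Weakly expressing graft cells may look dark, so use the antibody if you need to identify them all.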